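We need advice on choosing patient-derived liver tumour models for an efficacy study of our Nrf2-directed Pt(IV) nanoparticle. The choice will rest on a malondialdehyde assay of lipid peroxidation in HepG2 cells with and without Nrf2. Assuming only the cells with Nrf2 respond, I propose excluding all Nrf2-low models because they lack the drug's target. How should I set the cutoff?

Hold off on a cutoff. Removing Nrf2 can silence this readout without proving the mechanism, likely by delaying prodrug activation, and those cells can even be more sensitive in later viability assays. Cisplatin can still raise peroxidation, but this varies among laboratories, so test it beside vehicle and nanoparticle in your pair. Track platinum uptake in both genotypes, and follow intact prodrug and freed ligand by liquid chromatography–mass spectrometry. Glutathione is no shortcut, because protein cysteines may handle reduction. Keep the Nrf2-low models in the study.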